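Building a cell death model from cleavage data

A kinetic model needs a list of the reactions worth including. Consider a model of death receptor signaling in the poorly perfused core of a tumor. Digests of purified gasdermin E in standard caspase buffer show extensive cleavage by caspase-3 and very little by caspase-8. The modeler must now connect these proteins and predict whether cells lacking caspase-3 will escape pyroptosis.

Keep the caspase-8 reaction until it has been tested at the pH these cells reach. Poorly perfused cells can acidify, and caspase-8 cuts gasdermin E markedly better at pH 6.5 than in standard buffer. It uses Asp270, as caspase-3 does, and appears to bypass caspase-3 in acidified cells. Omitting it could therefore predict protection where little exists.

Repeat the digests at pH 7.4, 7.0 and 6.5, each with an enzyme-free control. Measure intracellular pH and use the matching rate. Because evidence for the bypass is limited, check the prediction by depleting each caspase separately.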